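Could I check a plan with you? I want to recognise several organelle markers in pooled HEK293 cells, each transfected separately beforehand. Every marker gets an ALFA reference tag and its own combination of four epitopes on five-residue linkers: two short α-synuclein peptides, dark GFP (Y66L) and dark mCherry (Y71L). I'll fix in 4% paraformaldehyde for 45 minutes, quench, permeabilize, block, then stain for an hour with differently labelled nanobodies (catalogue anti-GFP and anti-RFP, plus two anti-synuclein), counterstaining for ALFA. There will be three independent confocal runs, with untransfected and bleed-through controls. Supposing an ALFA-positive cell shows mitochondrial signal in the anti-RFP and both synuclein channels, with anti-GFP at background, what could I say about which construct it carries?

The assignment rests on three positive channels and one negative, and the negative deserves most scrutiny. One possibility is that darkening GFP also spoils its recognition, so that a four-epitope construct reads as a three-epitope one. These nanobodies bind the folded outer surface of the barrel, however, whereas Y66L and Y71L replace the chromophore tyrosine buried inside it. The barrel folds before the chromophore forms and does not need it to mature. A misreading would require almost complete loss of binding, which is unlikely from this substitution, and the anti-RFP signal already shows the equivalent change being tolerated in mCherry.

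Fixation or crowding could also hide GFP. Forty-five minutes in paraformaldehyde may cost some signal, but nanobodies are small and routinely stain fixed GFP. Here ALFA and three other epitopes on the same polypeptide are accessible, so selective masking all the way to background is improbable. Dropout is mainly plausible in a very dim cell, and GFP-containing constructs with similar ALFA intensity will show how much signal to expect.

The synuclein positives could in principle come from endogenous protein or cross-reactivity. Such background should be weak and largely diffuse, and it would appear in untransfected cells too. It would hardly produce mitochondrial signal in both channels that coincides with anti-RFP. The bleed-through controls cover the optical route to a false positive.

The cell therefore most likely carries the construct bearing dark mCherry and both synuclein peptides, without dark GFP. Provided that anti-GFP stains other cells in the same run, its absence here can be read as a true negative. If that combination was assigned to a mitochondrial marker, the location of the signal independently supports the identification.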